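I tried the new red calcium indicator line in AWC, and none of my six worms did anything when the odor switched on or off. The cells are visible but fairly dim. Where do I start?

Start by running a proven AWC GCaMP strain with the same chip and solutions, holding both strains off food first. If it also fails, suspect delivery or worm preparation. If it responds, suspect the red line or its imaging settings. I'd consider these causes in order:

1. The signal may be too weak. Red indicators often give smaller changes than GCaMP. Check the filters, try 2×2 binning and 100 to 200 ms exposures, subtract background, and average trials aligned to odor removal. Avoid bright puncta, which can hold unresponsive protein.

2. The worms may need different handling. Straight from food, AWC can stay flat after a brief odor pulse. This varies between labs, so compare young adults at 0, 30 and 60 minutes off food. Load gently, and minimize illumination while focusing.

3. The stimulus may be inadequate. Confirm switching at the nose with dye, then give freshly diluted 1:10,000 isoamyl alcohol for a minute. Record for 30 seconds afterward, because AWC rises on removal, and the dip at onset is easily missed in dim cells.

4. The line may be poor. Dimness at rest can be normal, so test its range by exposing nicked worms to about 10 µM ionomycin in saline with a few millimolar calcium.

If it barely brightens, try two or three independent lines, or return to GCaMP if red isn't essential.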